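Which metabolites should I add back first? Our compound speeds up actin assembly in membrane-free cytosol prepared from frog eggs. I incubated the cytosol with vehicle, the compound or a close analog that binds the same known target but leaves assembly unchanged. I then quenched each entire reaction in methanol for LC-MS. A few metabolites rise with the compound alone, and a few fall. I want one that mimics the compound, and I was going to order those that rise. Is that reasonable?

Best answer: Each peak reflects what was present or made, minus what was consumed or left the sampled material. With intact cells, an active metabolite can fall because it is exported, so you would check decreases against raw medium data. You extracted entire membrane-free reactions, however, so nothing could be exported, and a decrease means net loss. Your inactive analog has also already narrowed the list to changes associated with faster assembly. Go ahead and order the compound-specific increases, then test those exact molecules across doses in your actin assay.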